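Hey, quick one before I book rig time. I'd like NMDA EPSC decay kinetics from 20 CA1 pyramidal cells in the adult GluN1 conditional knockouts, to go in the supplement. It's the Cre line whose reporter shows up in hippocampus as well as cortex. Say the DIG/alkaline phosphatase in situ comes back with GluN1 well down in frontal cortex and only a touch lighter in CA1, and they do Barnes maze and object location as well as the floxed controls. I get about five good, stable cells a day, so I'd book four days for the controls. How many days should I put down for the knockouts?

The controls need four days because essentially every stable cell has an NMDA current to fit. In the knockouts, the yield depends on what "a touch lighter" means for individual cells. GluN1 is obligatory, so a neuron that lost both alleles weeks earlier should have almost no NMDA EPSC and no measurable decay. Partial deletion in CA1 would therefore produce a mixture of usable and empty cells.

The in situ seems to suggest few empty cells, but alkaline phosphatase staining saturates, and CA1 combines abundant GluN1 message with tightly packed somata. A 20 µm section holds overlapping cells, so losing half of them could leave a nearly solid dark band, while the same loss in sparser cortex would be obvious. Normal Barnes maze and object location performance adds little reassurance, since the remaining cells and other circuits may support both tasks. The reporter could overstate deletion, because reporters often recombine more readily than target alleles, but it does show that Cre has been active in hippocampus.

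If a tenth of cells are null, twenty fits take about four and a half days. If half are null, they take eight, and if two thirds are null, twelve. The evidence cannot distinguish these cases well, although visible fading of such a strong signal makes substantial loss quite plausible.

A sensible booking is about ten days for the knockouts, allowing for roughly 60% of cells lacking a usable current. That fraction is a planning guess, so the first two days should be used to count cells with a clear AMPA EPSC but no NMDA component at +40 mV, and the booking adjusted accordingly. The supplement should report that fraction beside the kinetics, because the twenty measurable cells will probably be those that escaped complete deletion.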